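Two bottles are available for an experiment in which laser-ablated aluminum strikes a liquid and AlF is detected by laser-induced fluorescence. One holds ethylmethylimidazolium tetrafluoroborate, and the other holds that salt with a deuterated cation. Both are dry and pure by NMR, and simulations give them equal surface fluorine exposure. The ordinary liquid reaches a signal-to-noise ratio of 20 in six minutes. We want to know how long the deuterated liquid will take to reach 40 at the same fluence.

Begin with how the counts arise. Write the signal rate as S = KCF, where K describes the plume and detection efficiency, F is the fluorine the projectiles can reach, and C is the efficiency with which that fluorine becomes escaping AlF.

1. Divide the sample rate by the reference rate. At identical fluence and detector settings, K cancels, leaving r = (C₂/C₁)(F₂/F₁).

2. Decide whether C cancels. Between different anions it can vary more than tenfold, as it does between triflate and bistriflimide, and each anion then needs its own measured response. Here both bottles contain tetrafluoroborate, so take C₂/C₁ = 1 and scale in the usual way.

3. Estimate F₂/F₁. The simulated exposures are equal. Deuteration also leaves bulk fluorine number density almost unchanged, so the depth the projectiles reach does not affect the comparison. Hence r is about 1.

4. Add the noise. In time t, the signal is St. With a well-determined background rate B, the counting noise is √((S + B)t). The signal-to-noise ratio is therefore Q = S√t/√(S + B).

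5. Solve for time, which gives t = Q²(S + B)/S². Relative to the reference, this is t₂ = t₁(Q₂/Q₁)²/r when signal shot noise dominates, and t₂ = t₁(Q₂/Q₁)²/r² when background dominates.

6. Insert the values. With r = 1, the two limits agree, and t₂ = 6 × (40/20)² = 24 minutes.

Schedule 24 minutes on the deuterated liquid. Collect it in blocks alternating with the ordinary liquid, so that any drift in the plume is visible. Subtract the background and integrate both signals over the same ablation–probe delays, closing the window before wall-scattered AlF returns. The existing reference is sufficient for this estimate, and no extra allowance for anion chemistry is needed.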